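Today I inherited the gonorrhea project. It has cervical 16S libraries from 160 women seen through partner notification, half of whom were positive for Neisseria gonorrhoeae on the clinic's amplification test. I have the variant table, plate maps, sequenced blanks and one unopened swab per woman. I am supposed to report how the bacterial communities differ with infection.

First I need to know whether my negatives are uninfected. With prevalence p, clinical sensitivity Se and specificity Sp, the infected fraction among them is p(1−Se)/[p(1−Se)+(1−p)Sp]. Taking Sp near 1 and Se between 90% and 95% gives roughly four to seven of my 80.

So if a handful carry gonococcal reads, I cannot dismiss them on the grounds that the clinic's assay has a better detection limit. That limit says nothing about whether its swab picked up the organism.

I will verify that my database assigns gonococcal variants, search every library, and compare hits with the blanks and adjacent wells. Then I will extract the unopened swabs from negatives with reads and run replicate qPCR that distinguishes gonococci from commensal Neisseria, which 16S does poorly. Blanks and some negatives without reads go alongside. If those amplify about as often, I have confirmed nothing.

Confirmed women become infected in my metadata, and I will report both labelings. Clinic positives stay positive regardless of reads. The limited support for this approach comes from chlamydia, so I cannot assume how many will confirm here.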